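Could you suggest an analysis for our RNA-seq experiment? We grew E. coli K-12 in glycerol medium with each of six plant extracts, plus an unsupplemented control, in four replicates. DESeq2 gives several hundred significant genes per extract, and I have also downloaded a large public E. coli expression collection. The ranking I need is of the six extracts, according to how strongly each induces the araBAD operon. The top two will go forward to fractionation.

Most people would start by sorting on log2 fold change, and here that is the right choice.

That ranking can mislead when different genes or pathways compete for the top positions. Some genes swing widely under almost any condition, a property called transcriptional plasticity, and they tend to bury tightly constrained genes. In that situation, you would estimate plasticity from an expression compendium and regress it out.

You, however, are ranking extracts against a single operon. The same three genes, with the same plasticity, appear in every comparison, so differences between genes cannot favor any extract. You can leave the public collection aside.

Fit all the samples in one DESeq2 model, including batch if needed. Obtain each extract's log2 fold change against the control for araB, araA and araD, and check that the three genes agree. Order the extracts by their average across these genes. Then test the leading extracts directly against each other, since second and third place may be indistinguishable, and send the best two for fractionation.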